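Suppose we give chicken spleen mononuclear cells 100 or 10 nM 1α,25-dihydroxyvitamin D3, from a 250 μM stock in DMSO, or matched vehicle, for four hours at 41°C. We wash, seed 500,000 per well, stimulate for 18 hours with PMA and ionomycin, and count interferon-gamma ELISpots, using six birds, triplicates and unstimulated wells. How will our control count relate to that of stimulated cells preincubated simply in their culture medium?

Let's start with what separates the two sets of cells. Both spend four hours at 41°C, which is normal body temperature for a chicken, and we assume both get the same wash, seeding and stimulation. That leaves the DMSO, which can alter membranes, viability and cytokine production. If it did so here, we would be judging the vitamin against a shifted baseline.

So we work out the dose. Going from 250 μM to 100 nM is a 2,500-fold dilution, giving 0.04% DMSO. The 10 nM condition carries 0.004%, or 0.04% if we top it up to match. Effects on lymphocyte function generally become a concern at roughly 0.5–1% and above, especially with prolonged exposure. We are more than tenfold below that, for only four hours, and then we wash. DMSO crosses membranes freely, so little stays behind for the 18 hours in which the spots form. For it to matter, chicken cells would have to be far more sensitive than other lymphocytes and stay impaired after washout, and we have no reason to expect either. PMA and ionomycin also bypass the surface receptors and drive the cells hard, so a slight disturbance is unlikely to turn a responding cell into a silent one.

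We might also ask whether 500,000 strongly stimulated cells could crowd the membrane and hide a difference. That would require spots to merge, which we would see on the plate and could fix by seeding fewer cells. It would not make the two controls diverge.

We should therefore expect the vehicle control to give essentially the same count as stimulated cells preincubated in medium alone, with a ratio near one within each bird, allowing for ordinary well-to-well scatter. Both should lie well above the unstimulated wells, and the matched vehicle is a sound baseline for judging the vitamin.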